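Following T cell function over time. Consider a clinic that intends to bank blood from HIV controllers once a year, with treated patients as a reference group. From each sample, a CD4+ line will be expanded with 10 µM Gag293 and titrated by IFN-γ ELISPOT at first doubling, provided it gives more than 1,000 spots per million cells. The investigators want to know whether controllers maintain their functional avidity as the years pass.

A plot of EC50 against year is an incomplete record, because EC50 does not distinguish these controller lines from the reference lines to begin with. Both have midpoints in the low micromolar range. What marks controller lines is a continued response at tens of nanomolar and below, which is thought to come from a high-avidity minority. That response could fade with little movement in EC50.

At every visit, therefore, also record the lowest peptide concentration that yields at least twice background. Use a series from 4 µM to about 10 pM, lengthening it whenever a line fails to reach background before the end. Include several unstimulated wells, and confirm that backgrounds are comparable across groups and years.

This endpoint also moves with response size, so a weaker culture can mimic a loss of avidity. Subtract background and divide every value by that line's corrected top response, then compare all curves by group and year. Report low-dose differences alongside EC50 when they outlast this scaling. When the scaled curves superimpose, follow avidity by EC50 and chart response size separately.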